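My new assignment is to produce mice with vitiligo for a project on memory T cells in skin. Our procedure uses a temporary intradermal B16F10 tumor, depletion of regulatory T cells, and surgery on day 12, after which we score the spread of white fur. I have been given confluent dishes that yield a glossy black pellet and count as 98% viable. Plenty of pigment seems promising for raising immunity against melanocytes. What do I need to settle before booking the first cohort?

Ordinarily I would accept pigmented cells with a high live count, but neither feature tells me that they will grow the tumor this procedure depends on. At 80–100% confluence, B16F10 darkens and becomes dendritic, probably entering a slower, differentiated state that a viability stain misses. I should expect weaker tumors from these dishes, and poorer vitiligo induction as well. I could spend weeks waiting for white fur and then wrongly blame the depletion.

So my main job is to produce cells that pellet gray to white. The inherited culture goes out, and a new vial goes into DMEM with 10% serum. Its first split will be at 50–60%, and it will have three to five passages without ever touching 80%, or around 6 × 10^6 cells on a 10 cm plate. A plate started with 1.5 × 10^6 may be there by tomorrow, so I must track growth and run extra plates. I will watch for branching cells and dark medium, inspect every pellet, and replace any culture that turns black.

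Next come the animals. I will book them at seven to nine weeks old and use only those with pink shaved skin, because dark, hair-growing skin is thicker and leaks. Cells must be 95% viable or better, remain on ice, and go in within sixty minutes. Each mouse gets 2 × 10^5 live cells in a bleb that moves when I pull the skin.

Day 4 is my checkpoint. I want mostly 2–4 mm tumors, with upward of 90% of animals past 2 mm. Failing that, I will reexamine pellet shade, crowding, cell counts, viability, and placement. I am deciding now to drop tumors under 2 mm before assigning depletion, and ordering enough mice to allow for roughly 5–15 mm at surgery.

The link with color comes from only one lab, and melanin itself may not be the cause. I will keep pellet photographs beside tumor sizes and fur scores to see how well it holds for our stock.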